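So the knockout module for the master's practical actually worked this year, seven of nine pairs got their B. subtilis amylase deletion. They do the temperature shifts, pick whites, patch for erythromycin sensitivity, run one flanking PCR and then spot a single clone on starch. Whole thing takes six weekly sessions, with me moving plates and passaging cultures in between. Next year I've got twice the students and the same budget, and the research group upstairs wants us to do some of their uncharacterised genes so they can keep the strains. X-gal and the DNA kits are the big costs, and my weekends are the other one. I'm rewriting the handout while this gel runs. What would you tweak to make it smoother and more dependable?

Seven of nine is good, so I'd keep the method and start students from verified integrants that you make and freeze beforehand. That removes early failures and some of your passaging. Freeze an excised population too, as a rescue for anyone who falls behind.

For your weekends, hold sessions midweek if you can and let students sign up for weekday passages. Freeze cultures in 15 to 20% glycerol at pauses, since B. subtilis keeps poorly in the fridge.

Use X-gal only on the excision screening plates, freshly poured and kept dark, and test whether half your usual concentration still gives clear blues. Replace the DNA kits with colony PCR on a tiny amount of young growth, trying your lysis method first.

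Have each pair patch about eight whites onto erythromycin, starch and plain LB, then PCR two sensitive, halo-free clones alongside parent and water controls. Roughly half of excisants revert to wild type, so taking several forward is your cheapest gain in reliability.

Keep amyE for everyone and pilot two or three upstairs genes as an extra, with that group supplying integrants, primers and consumables. Those need PCR on all eight clones, as there is no halo to go by. They should also restreak and sequence anything they keep, and check that primers wholly inside the deleted sequence give a band from the parent but none from the mutant. A clone with the right junction can have picked up a copy of the gene elsewhere, which could hide a phenotype.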